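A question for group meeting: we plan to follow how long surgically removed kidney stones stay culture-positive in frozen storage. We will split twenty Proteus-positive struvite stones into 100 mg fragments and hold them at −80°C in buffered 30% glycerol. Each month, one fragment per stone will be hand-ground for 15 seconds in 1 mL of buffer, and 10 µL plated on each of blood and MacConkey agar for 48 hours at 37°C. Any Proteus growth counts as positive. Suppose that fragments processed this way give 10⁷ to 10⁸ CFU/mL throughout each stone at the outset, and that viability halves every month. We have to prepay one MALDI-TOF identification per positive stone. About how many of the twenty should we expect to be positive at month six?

We need to separate how many bacteria survive from whether a plate shows any growth. Six halvings reduce viability 64-fold, leaving about 1.6 × 10⁵ to 1.6 × 10⁶ CFU/mL. A 10 µL inoculum then carries roughly 1,600 to 16,000 CFU, and we need only one colony to call a stone positive. Even the weakest stone would need about eleven more halvings to approach one colony per plate.

Could something hide that many organisms? Brief grinding might leave bacteria trapped in the mineral, but our starting counts come from fragments processed the same way, so that loss is already included. Patchy colonisation could give us a sterile fragment, but we are told that the counts hold throughout each stone. Repeated thawing could speed the decline, but we use a separate fragment each month and have no need to thaw the rest. Freeze-injured cells may grow poorly on the bile salts in MacConkey agar, yet we also have blood agar, and growth on either counts. Any antibiotic carried over from the patient would already have affected the starting counts, and glycerol is diluted during grinding and is harmless at that level.

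We should also ask whether something else could look like Proteus, or cover it up. Stones can contain several species, but Proteus tends to swarm over its neighbours on blood agar and forms pale colonies on MacConkey, so it is hard to miss at these numbers, and MALDI-TOF will settle the identity. Swarming would spoil a colony count, but it does no harm to a simple positive or negative result. None of these effects plausibly removes a margin of more than a thousandfold.

We should expect all twenty stones to be positive at month six and prepay twenty identifications for that time point. Given the stated starting counts and rate of decline, I am very confident in that forecast.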